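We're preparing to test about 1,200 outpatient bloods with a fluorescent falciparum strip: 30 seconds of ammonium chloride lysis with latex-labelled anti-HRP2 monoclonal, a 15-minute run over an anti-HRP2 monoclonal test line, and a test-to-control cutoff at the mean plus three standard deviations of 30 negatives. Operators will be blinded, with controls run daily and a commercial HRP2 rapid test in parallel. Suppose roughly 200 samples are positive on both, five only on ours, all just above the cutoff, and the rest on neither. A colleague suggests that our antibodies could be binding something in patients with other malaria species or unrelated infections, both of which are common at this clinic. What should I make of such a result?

Start with how many extra positives your cutoff should produce by itself. You have about 1,000 negatives, and a perfectly known normal distribution would put one or two above three standard deviations. Estimating the mean and spread from only 30 samples raises the expected rate to roughly 0.3%, or three samples. A slight right skew or a modestly underestimated spread easily makes that five.

Your colleague's mechanism is possible, since some anti-HRP2 assays respond to rheumatoid factor or heterophile antibodies accompanying other infections. However, the other human malaria species don't make HRP2. If, say, 300 patients had other infections and just a tenth reacted, you would see 30 extra positives, probably with varied intensities. You have five, all marginal, against about three expected anyway. Interference shared by both tests could hide among the double positives, but nothing here points to it.

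Could the five be strong positives reading weakly? Thirty seconds in ammonium chloride may leave lysis incomplete, since it usually takes minutes, and very high antigen levels can saturate the antibodies. But HRP2 also circulates in plasma, and you missed none of the roughly 200 commercial positives, so neither effect appears to be costing you detections.

I would read this as excellent agreement, about 99.6%, with the five most likely being the upper tail of the negative distribution. They are not evidence of meaningful cross-reactivity, nor of better sensitivity, although one or two could contain trace HRP2. Report them as discordant at the preset cutoff, giving about 99.5% negative agreement. If you need to resolve them individually, rerun them and use a sensitive HRP2 ELISA and species-specific PCR.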